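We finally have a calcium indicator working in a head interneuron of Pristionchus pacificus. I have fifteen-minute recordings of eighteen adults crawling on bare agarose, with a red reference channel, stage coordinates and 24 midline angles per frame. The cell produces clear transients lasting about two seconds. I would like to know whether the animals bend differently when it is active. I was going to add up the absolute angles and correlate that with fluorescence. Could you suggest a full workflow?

A crawling nematode's angles arise from two overlapping movements: a regular wave that propels it and additional bends that steer it. In C. elegans, either tends to shrink when the other grows. If Pristionchus behaves similarly, your sum could stay level while the animal changes its gait at every transient. Signed averages and phase tests may miss this too, if the change favors no side or point in the stroke.

Start by pulling those movements apart. Run principal component analysis on your pooled wild-type Pristionchus postures, including plenty of turns, and use that one set of components, or eigenworms, throughout. For each angle vector θ, calculate a₁ = θ·e₁ and a₂ = θ·e₂. The wave is u = a₁e₁ + a₂e₂, and turning is the entire remainder, r = θ − u. Their amplitudes are U = Σ|uᵢ| and T = Σ|rᵢ|. Keep your original sum as a third trace, since adding U and T will not generally recover it.

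The neural support for this approach comes from just one C. elegans cell, so establish that it suits your species. Look for about 85% or more of the variance in four components. Plot u by body position and time, expecting regular travelling waves that quicken with crawling speed. Confirm that T increases on curved paths, and watch the frames where it is largest, because bad midlines end up there.

Next, set reversals and pauses aside for separate study, as they can bring their own calcium signals. Align the forward-crawling data on calcium peaks and average each trace within each animal. Initially compare two seconds at the peak with two seconds before the rise. Do this however weak your overall correlation is. Then check agreement among animals, and repeat with time-shifted calcium and your red channel, neither of which should reproduce the effect.

If U and T diverge, you have one finding: activity accompanies a different kind of bending. It could reflect either motor command or sensory feedback. If both stay level, report that no change was detected.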